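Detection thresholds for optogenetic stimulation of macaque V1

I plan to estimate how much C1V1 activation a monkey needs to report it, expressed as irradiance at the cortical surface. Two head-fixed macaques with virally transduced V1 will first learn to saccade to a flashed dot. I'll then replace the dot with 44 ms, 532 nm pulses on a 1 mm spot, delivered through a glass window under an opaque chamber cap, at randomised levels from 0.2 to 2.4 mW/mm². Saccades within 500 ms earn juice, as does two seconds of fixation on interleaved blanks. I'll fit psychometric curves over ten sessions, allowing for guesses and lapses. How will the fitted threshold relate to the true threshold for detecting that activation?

If your curves looked clean but gave the wrong threshold, the first thing I would suspect is that the monkeys detected the light itself, since blanks cannot reveal a cue present only on stimulation trials. Your opaque cap closes the external route, provided the delivery fibre is also jacketed. The internal route requires green light to cross roughly five centimetres of blood-rich tissue to the retina. At 532 nm it falls by about an order of magnitude every millimetre or two, so effectively none arrives.

Heating would be similarly invisible to the blanks. However, your strongest pulse delivers about 1.9 mW for 44 ms, or roughly 80 µJ. Absorbed in a fraction of a cubic millimetre, that warms tissue by around a tenth of a degree at most, which is unlikely to provide a cue.

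The remaining possibility is that animals trained on a dot initially ignore an unfamiliar sensation, which would inflate the early thresholds. You reward both hits and correct rejections, and the blanks measure guessing, so I would expect a modest, diminishing bias. It would show as drift across sessions, and you can fit the stable ones.

The fitted threshold should therefore be a reasonable estimate of the true behavioural threshold for detecting C1V1 activation, provided your levels bracket it, with perhaps a slight overestimate from early learning. It will apply to that site, expression level, spot size and pulse duration. Less light reaches the neurons than the surface, but that is no error when surface irradiance is your stated measure.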